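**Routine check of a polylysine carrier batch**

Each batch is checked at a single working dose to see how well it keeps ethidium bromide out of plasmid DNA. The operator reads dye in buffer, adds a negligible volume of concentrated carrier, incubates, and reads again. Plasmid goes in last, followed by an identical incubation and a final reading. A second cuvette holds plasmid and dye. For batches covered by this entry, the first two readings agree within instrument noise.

1. Keep dye alone, B, as the background. Carriers that quench ethidium require a polymer-containing blank to avoid overstating exclusion, but adding this one left the signal unchanged.
2. Calculate 100 × (S − B)/(D − B), using the final reading as S and the second cuvette as D. This scales the remaining signal to that of free plasmid.
3. Log the answer as relative dye accessibility, because keeping dye out does not establish that the particles are compact.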